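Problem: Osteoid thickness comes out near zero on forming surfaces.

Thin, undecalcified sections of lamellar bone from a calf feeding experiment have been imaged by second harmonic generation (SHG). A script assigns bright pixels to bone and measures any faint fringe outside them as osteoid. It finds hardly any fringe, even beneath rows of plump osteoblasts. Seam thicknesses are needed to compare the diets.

Likely cause: The script has counted deep osteoid as bone. Although sparse in fibrils, this layer tends to give stronger SHG than the mineralized matrix beneath it. Its collagen seems already aligned, while mineral may suppress the output of bone. Changing the threshold cannot rescue a rule that has the classes backwards.

Remedy: Take each imaged section for backscattered electron imaging or calcium mapping. Do not substitute a serial section, as the missing layer is only about 8 µm across and varies locally. Match the two images on osteocyte lacunae, ignoring the tissue outlines, since backscatter may miss osteoid. Draw the mineralization front from the mineral image. Measure perpendicularly from it to the outer limit of the mineral-poor SHG band to obtain provisional deep osteoid thickness. For the whole seam, include any superficial osteoid, which lacks birefringence under rotating crossed polarizers.

Check: This contrast pattern is not widely established, so inspect overlays from every diet. Some forming surfaces have no deep layer, and a zero for that layer should stand if the overlay confirms it.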